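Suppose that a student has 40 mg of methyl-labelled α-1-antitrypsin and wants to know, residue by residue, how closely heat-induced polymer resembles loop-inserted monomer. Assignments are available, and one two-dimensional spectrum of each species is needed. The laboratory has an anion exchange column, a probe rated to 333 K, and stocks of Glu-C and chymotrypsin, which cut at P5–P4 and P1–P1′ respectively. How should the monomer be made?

The choice of reagent here also decides the structure of the reference. Two products may go by the same name and be equally stable, yet differ at atomic resolution. Whichever features fail to match the sample will then be counted as the sample's peculiarities.

Glu-C is attractive because it escapes trapping, but its product inserts a strand lacking four residues. Methyl peaks around the base of sheet A move by up to about 0.3 ppm. The student would underestimate the resemblance and might infer an interface there.

Chymotrypsin is the right choice because its cut preserves the whole strand, even though much of the protein is consumed as covalent complex. After a small pilot, incubate bovine chymotrypsin with a 1.5-fold molar amount of antitrypsin overnight at 37 °C. Stop the reaction with a cocktail covering serine proteases. Run the column in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient, and use SDS-PAGE to select cleaved protein free of complex and intact monomer. Exchange it into the polymer's buffer and record both at 328 K.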